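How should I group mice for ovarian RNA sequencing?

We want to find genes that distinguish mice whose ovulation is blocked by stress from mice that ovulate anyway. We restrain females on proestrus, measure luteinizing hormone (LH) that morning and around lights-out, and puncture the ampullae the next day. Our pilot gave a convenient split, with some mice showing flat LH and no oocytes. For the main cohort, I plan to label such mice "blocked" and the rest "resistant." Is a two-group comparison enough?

Check the labels before paying for libraries. Oocytes occupy the ampulla only for a while, so a mouse that ovulated early can meet both of your criteria for "blocked." You would then be mixing postovulatory ovaries into the very group that is supposed to lack them. The essential fix is to search the rest of the oviduct.

1. About 16 to 17 hours after the expected LH peak, remove both oviducts intact, each with its ovary and a short length of uterus. Verify that unstressed controls collected alongside have swollen ampullae holding cumulus-enclosed oocytes.
2. Work in buffered saline under a dissecting microscope. Puncture each swollen ampulla and count its contents.
3. Wherever the ampulla is unswollen or empty, open the entire oviduct with fine needles. Write down how many oocytes you find and where they lie. Flag damaged tubes, since they cannot give a trustworthy zero.
4. Assign three classes. Oocytes in the ampulla indicate roughly normal timing, and oocytes beyond it suggest early ovulation. Two completely searched, empty oviducts mean that none was detected by collection, although it could have come later.
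5. Call surges independently. A workable cutoff is the mean of your proestrous morning LH values plus three standard deviations.
6. Cross-tabulate surge status and ovulation class, then choose your samples. The two can disagree in either direction. An estrous smear will not break a tie, because estradiol produces one even without ovulation.

Keep the apparently early animals separate. For planning, allow for something like a tenth of surge-negative mice, but the evidence is sparse and cohorts vary widely, so measure your own rate. Position does not prove an early surge, and confirming the timing requires earlier collection in another cohort.

For the pilot, say only that normally timed ovulation was disrupted. If you kept those ovaries, examine them for fresh corpora lutea.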